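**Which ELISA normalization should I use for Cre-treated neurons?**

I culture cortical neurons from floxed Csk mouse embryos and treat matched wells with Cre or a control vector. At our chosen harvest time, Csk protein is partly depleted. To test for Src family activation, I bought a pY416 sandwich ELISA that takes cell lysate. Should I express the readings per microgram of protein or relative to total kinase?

**Best answer**

The enzyme you are depleting does its work at the plasma membrane, yet your ELISA would sample the entire neuron. Internal kinase, including perinuclear Fyn, probably responds little and can hide a local increase under either normalization.

Change what goes into the wells. Biotinylate intact cells with cold sulfo-NHS-biotin, quench with glycine, and solubilize in 1% Triton with protease and phosphatase inhibitors. Check any kit lysis buffer for SDS, which can break the associations that carry the kinases down with surface proteins. Retain some input, isolate the remainder on streptavidin beads, wash, and elute.

Measure pY416 in constant proportions of eluate and input. Calculate eluate/input, divide the Cre value by its matched control, and test against one across independent cultures. Look at the separate readings too, because a higher eluate signal with unchanged input is what suggests local activation.

This adapts an shRNA immunoblot method, so confirm that your ELISA tolerates the eluate using dilution linearity and spike recovery. If it doesn't, boil the beads in reducing SDS buffer and blot them beside the inputs.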